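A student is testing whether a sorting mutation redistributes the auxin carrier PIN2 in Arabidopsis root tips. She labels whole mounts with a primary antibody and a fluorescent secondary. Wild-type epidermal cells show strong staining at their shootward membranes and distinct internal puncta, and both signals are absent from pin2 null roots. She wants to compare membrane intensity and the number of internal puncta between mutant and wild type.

She should keep her fluorescent secondary and proceed with the ordinary comparison.

**1. What shows that her detection is sensitive enough?**

Both compartments are visible in wild type, and both lose their signal in the null. Amplification becomes necessary when a relevant transit pool is undetectable even in wild type, so that a labeled destination makes the genotypes look alike. Her internal pool is already in view, and a decrease would show.

**2. How should she make the comparison?**

She should fix and stain age-matched roots together, including null and no-primary controls, and collect stacks through whole cells at identical, unsaturated settings. Working blind to genotype, she should measure background-subtracted membrane intensity and count puncta with one fixed threshold. Each root then contributes one average for each measure.

**3. Would tyramide amplification improve her answer?**

It would probably make it worse. Deposited tyramide can blur neighboring puncta, raises background and responds nonlinearly to protein amount. Her current stain is sharp and roughly linear, which suits both counting and intensity measurement.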